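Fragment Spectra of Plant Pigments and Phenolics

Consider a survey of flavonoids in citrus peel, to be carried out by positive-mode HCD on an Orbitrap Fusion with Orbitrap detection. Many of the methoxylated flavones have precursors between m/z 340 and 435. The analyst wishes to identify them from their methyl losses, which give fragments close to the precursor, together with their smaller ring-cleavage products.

A wider scan does not always reveal more. Starting at m/z 50 serves well on a Q Exactive, but a Fusion can detect fragments poorly above about five times the first mass, the scan's lower limit. Here that would weaken the methyl-loss peaks, all of which lie above 250. The loss has not been quantified and is not seen consistently across laboratories, so each instrument needs checking.

Infuse a flavone standard near m/z 400, at an energy that yields fragments on either side of 250. Holding other settings constant, alternate first masses of 50 and 85 several times. An affected instrument gives reproducibly greater absolute intensities above 250 at the higher start, with little change between 85 and 250.

A start of 85 is practical, although another value might be better. It discards smaller ions and may still weaken those above about 425. On an affected instrument, adopt 85 and verify that standards show their methyl losses and match reference spectra. Where the heavy ions gain nothing, retain 50.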